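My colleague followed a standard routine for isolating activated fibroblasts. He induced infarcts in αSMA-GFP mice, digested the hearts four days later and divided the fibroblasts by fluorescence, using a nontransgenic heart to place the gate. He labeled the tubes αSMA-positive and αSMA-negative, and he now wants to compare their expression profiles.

The negative label is unsafe. Although most green cells are genuine at day 4, expect roughly 80% of αSMA-containing cells to lack GFP and enter the comparator, blurring expression differences. He should sort fixed cells by αSMA antibody staining, after testing RNA recovery, or move to a validated later harvest. Around day 10, agreement can exceed 90% both ways. Evidence for this timing is narrow, so he should co-stain fibroblasts on his chosen day, counting both how many αSMA-positive cells are green and how many green cells are αSMA-positive.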